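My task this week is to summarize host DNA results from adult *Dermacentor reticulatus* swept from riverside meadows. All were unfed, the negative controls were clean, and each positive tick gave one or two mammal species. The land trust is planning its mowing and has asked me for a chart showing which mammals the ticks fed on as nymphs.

A quick chart would credit larval hosts with feeding nymphs. Larval host DNA can survive two molts, and in laboratory-fed *Ixodes ricinus* adults it appears about as often as nymphal host DNA, sometimes alone. I will label even single detections "larval or nymphal meal, stage unresolved." After excluding cross-reaction, I will keep both hosts in mixed ticks as possible separate meals. Naming nymphal hosts requires nymphs taken from animals. Because the evidence is scant and differs among laboratories, I should check carryover in *Dermacentor* reared on known hosts.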